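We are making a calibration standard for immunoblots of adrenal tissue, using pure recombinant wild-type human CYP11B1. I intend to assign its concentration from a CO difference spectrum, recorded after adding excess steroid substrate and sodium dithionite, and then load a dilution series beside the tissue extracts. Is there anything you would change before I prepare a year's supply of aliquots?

Change how you assign the concentration. Excess substrate does not make dithionite reduce all the CYP11B1, so CO misses some, and your tissue estimates would inherit that low bias.

Saturate an unreduced sample with 400 µM 11-deoxycorticosterone, confirm a complete shift to about 392 nm, and use ε393 = 96 mM⁻¹ cm⁻¹. For a CO measurement, swap the steroid for 5 mM Cymal-5 before reducing. Apply the usual 91 mM⁻¹ cm⁻¹ to ΔA450 − ΔA490 only after absolute spectra show that the 392 nm band has given way completely to the 448 nm peak.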